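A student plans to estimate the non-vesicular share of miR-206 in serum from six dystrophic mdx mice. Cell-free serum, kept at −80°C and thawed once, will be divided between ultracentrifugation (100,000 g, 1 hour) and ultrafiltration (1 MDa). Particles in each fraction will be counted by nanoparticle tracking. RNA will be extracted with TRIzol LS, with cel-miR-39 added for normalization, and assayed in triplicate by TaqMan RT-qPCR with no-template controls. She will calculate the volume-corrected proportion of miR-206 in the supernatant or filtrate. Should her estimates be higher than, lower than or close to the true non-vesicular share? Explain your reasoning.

The serum has been frozen and thawed, which raises the possibility that some vesicles have ruptured. Any miR-206 they released intact would appear in both the supernatant and the filtrate, so agreement between the two methods would not expose the error.

For this to matter, a large fraction of the vesicles would have to break, and their cargo would have to survive until extraction. Neither is likely. Small vesicles in protein-rich serum generally tolerate storage at −80°C and a single thaw, with damage becoming more important over repeated cycles. Serum is also rich in RNases, so unprotected microRNA would largely be degraded during fractionation, and only protein-bound cargo would transfer efficiently to the soluble pool.

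As a rough illustration, suppose that the true non-vesicular share is 80% and a tenth of the vesicles rupture. If all the released miR-206 survived, she would measure 82%. Even with a true share of 20%, she would measure only 28%. Neither shift changes which pool dominates, and both are comparable to the effect of a few tenths of a cycle of qPCR variation.

The design otherwise suits the question. Ultracentrifugation separates by sedimentation and ultrafiltration by size, and both should leave most small protein complexes, such as Argonaute-bound microRNA, in the soluble fraction. Particle counts provide a check on depletion, cel-miR-39 corrects for differences in RNA recovery, and the volume correction puts the fractions on the same basis. Because miR-206 is strongly elevated in mdx serum, there should be ample signal to measure.

Her estimates should therefore be close to the true non-vesicular share, with modest variation between methods and between mice.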